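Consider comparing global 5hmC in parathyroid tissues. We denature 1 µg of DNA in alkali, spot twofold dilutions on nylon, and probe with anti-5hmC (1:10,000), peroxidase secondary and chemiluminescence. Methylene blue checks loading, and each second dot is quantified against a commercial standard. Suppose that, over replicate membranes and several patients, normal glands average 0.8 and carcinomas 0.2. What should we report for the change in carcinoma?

My first thought is that the commercial standard differs from tissue DNA. Its fragment length and density of 5hmC may change how well it sticks to nylon and how much antibody binds per modified base. That could make the absolute values substantially wrong. But both tissues are divided by the same standard, so that factor cancels when I take 0.2 over 0.8.

What would not cancel is a nonlinear response, since the two tissues sit at different intensities. Saturation of the stronger normal dots would understate the drop, while excessive background subtraction from the weak dots would overstate it. Either could shift the exact fold change, but I would need a severely distorted response to get a fourfold gap from similar samples. The twofold series already shows whether that is happening, because a carcinoma dot should roughly match a normal dot two dilutions further along. Unequal loading is similarly unconvincing, as a fourfold shortage of DNA would be obvious with methylene blue.

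I also wonder about cell composition, since normal glands contain fat and stroma while carcinomas are mostly tumour cells. Fat cells occupy a lot of space but contribute few nuclei, and loading is by DNA mass. If other cells supplied roughly a quarter of normal gland DNA and the parathyroid cells really sat at 0.2, those other cells would need to read about 2.6 to bring the average to 0.8. That thirteenfold contrast seems unlikely. Normal stroma within the carcinomas would, if anything, hide some of the loss.

I would report that global 5hmC signal per unit of DNA is about 75% lower in carcinoma than in normal parathyroid, or roughly a fourfold reduction (0.2 versus 0.8 relative to the standard). I would describe it as a semiquantitative dot-blot measurement of whole tissue and give the spread across patients.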